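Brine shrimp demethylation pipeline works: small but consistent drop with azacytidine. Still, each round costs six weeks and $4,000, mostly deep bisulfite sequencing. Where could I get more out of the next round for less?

The biggest saving is to stop sequencing every sample deeply. If your readout is overall methylation, try about 0.5 to 1-fold coverage per sample. You can test this for free by downsampling your existing reads and finding the lowest depth that reliably recovers the drop. Artemia methylation is low, so keep an unmethylated lambda spike-in in every library, as small conversion differences could rival your effect.

For screening conditions, ask a core facility about LC-MS/MS for global 5-methylcytosine. It is usually much cheaper and quicker, though it needs RNA-free DNA and gives no positional information. If particular genes matter more, use bisulfite amplicon sequencing of 10 to 20 responsive, well-methylated regions from your current data.

I'd spend the next round on trying to enlarge the effect, comparing three doses and two exposure windows with at least three independent cultures each. Renew azacytidine at least daily because it degrades in water. Decitabine and zebularine are alternatives, but cytidine analogs vary between species, and toxicity may keep the drop small. I'd include the DNMT1 inhibitor GSK-3484862 at around 5 µM. It isn't incorporated into DNA and may remove more methylation with less harm, though that is uncertain in Artemia, so score survival and development alongside methylation. All of these need DNA replication, so extend exposure into the growing larval stages, since development up to emergence involves little cell division.

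Clear the guts before harvest so that food DNA doesn't distort the measurement, and freeze half of each sample. You can then sequence only the best condition and its control deeply, without another six weeks of work.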